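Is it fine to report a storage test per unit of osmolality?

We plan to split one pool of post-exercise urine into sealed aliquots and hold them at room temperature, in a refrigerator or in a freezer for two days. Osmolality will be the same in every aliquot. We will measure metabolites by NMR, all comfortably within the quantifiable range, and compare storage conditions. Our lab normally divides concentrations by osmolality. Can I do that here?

Yes, divide as you normally would. Osmolality normalization causes trouble when the samples being compared differ in osmolality and a reading fails to follow dilution. The divided value then moves with 1/osmolality, which can create an apparent increase in the more dilute samples. That matters when you compare urine taken before and after people drink heavily.

Your aliquots come from one pool and have the same osmolality, so every reading has the same divisor. For two storage conditions with concentrations A and B and a common osmolality O, the ratio is (A/O)/(B/O), which is simply A/B. A constant reading stays constant, and a metabolite that falls by a given percentage in storage falls by that same percentage after division. The exercise that preceded collection has no bearing on this.

You therefore need no dilution series or osmolality-based exclusions for this comparison, and a plot against osmolality would have only one position on its horizontal axis. Divide each concentration by the common value, take the frozen aliquots as your reference, and report the percentage change under each of the other conditions.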